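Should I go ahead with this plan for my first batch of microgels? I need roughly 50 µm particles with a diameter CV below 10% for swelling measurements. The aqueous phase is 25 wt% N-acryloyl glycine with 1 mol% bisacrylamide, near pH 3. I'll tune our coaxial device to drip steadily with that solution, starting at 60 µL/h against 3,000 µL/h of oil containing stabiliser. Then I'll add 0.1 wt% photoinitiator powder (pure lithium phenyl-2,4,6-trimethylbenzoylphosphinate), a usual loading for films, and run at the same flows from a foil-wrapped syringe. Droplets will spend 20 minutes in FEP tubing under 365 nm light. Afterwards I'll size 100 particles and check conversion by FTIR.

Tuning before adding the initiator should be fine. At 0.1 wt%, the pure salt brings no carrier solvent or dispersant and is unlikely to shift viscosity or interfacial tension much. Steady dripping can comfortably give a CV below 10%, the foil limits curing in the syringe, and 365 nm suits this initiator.

Is a film loading enough to cure droplets? It comes to about 3.4 mM, which absorbs very little light across 50 µm, so each drop will be lit evenly. The monomer is concentrated, at roughly 2 M, and has a crosslinker to tie the chains together. Oxygen from the oil can delay polymerisation by an amount that is hard to calculate. As a matter of observation, on modest evidence, droplets of this monomer at 25 wt% can cure well in 20 minutes with far less photoinitiator than you propose. That gives me no reason to redesign a first batch, particularly as you are measuring conversion anyway.

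Your total starting flow is 3,060 µL/h, so 20 minutes requires about 1.0 mL of illuminated tubing, which is easily arranged. Measuring 100 particles will show whether you have met the diameter and CV targets.

Yes, go ahead. Tune to steady dripping, add the 0.1 wt% initiator, run at the same flows, and assess the batch as you describe.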